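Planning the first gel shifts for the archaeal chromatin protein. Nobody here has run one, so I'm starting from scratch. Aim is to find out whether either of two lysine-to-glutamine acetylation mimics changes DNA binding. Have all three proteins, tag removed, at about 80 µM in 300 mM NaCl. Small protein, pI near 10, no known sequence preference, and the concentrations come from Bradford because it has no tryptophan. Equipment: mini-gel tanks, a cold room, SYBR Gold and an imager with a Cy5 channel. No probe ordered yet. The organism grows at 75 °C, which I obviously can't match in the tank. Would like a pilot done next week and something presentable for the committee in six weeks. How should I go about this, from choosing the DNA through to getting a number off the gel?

I'd start with a Cy5-labelled, mixed-sequence duplex of about 30 bp, short enough to limit how many proteins load. Order it HPLC-purified now, and anneal with a slight excess of unlabelled complement. If it's delayed, pilot with a PCR fragment and SYBR Gold.

Mix 1 nM probe with threefold protein dilutions from 10 µM to about 1 nM, plus a protein-free lane. Use 20 mM HEPES at pH 7.5, 100 mM NaCl, 5% glycerol and 0.1 mg/mL BSA, correcting for salt carried in with the protein. Omit competitor DNA, which your protein will also bind. Incubate for 30 minutes at room temperature, which is fine for a relative comparison.

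Load 10 µL on a pre-run 6% native gel in 0.5× TBE, and run cold at 100 V for about 40 minutes. Keep tracking dye in a spare lane, since it can fluoresce in the Cy5 channel.

Quantify loss of free probe, because complexes may smear or stick in the wells. Repeat with twofold steps around the transition on three days, always alongside wild type, and fit a Hill curve to report the half-saturation concentration. If the proteins look identical, try 200 to 300 mM salt.

Bradford response depends partly on basic residues, so cross-check the stocks by A205, or A280 if there are tyrosines, before trusting a small difference.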